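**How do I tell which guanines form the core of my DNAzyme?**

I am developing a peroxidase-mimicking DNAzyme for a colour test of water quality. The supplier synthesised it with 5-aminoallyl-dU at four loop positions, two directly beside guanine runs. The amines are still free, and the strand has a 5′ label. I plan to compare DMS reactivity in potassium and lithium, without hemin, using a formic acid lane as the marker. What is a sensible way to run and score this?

Most importantly, allow for bands at those four loop positions. Aminoallyl-dU (call it X) can be cut in both chemistries, even though the thymine it replaces is silent. **Your marker should be read as A+G+X, and your DMS lanes as G+X.**

The two X residues touching guanine runs deserve particular care. Either could pass for an exposed guanine and persuade you that a fully protected run is partly open. Each overlooked X also moves later DMS assignments one guanine too far toward the 3′ end.

1. Draw the predicted pattern first, including all four X positions. Residue n yields a labelled piece n−1 nucleotides long.
2. Anneal one aliquot in 50 mM KCl and a matching one in 50 mM LiCl, which disfavours quadruplexes.
3. Give each about 1% DMS for two minutes at room temperature, adjusting so that most DNA stays full length. Quench, precipitate and heat in 1 M piperidine at 90 °C for 30 minutes.
4. Load them with untreated DNA, a piperidine-only sample and a formic acid marker made from the modified oligo itself.
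5. Find an easily recognised cluster and number outward. Bands prominent only in the marker are A. Those also in the lithium lane are G or X, as your sequence dictates. Only C and unmodified T should leave gaps.
6. Correct for background and total lane signal, then compute 1 − (K intensity/Li intensity) at each G. Strongly protected guanines are your core candidates. Give X its own symbol and no score.

The support for this is a qualitative observation on enzymatically made DNA, with neither mechanism nor band strength established. Your synthetic strand probably behaves alike, but confirm that by probing a version with T at those four sites. Look for the loss of the X bands, allowing for mobility differences. A blank piperidine-only lane cannot settle the question.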